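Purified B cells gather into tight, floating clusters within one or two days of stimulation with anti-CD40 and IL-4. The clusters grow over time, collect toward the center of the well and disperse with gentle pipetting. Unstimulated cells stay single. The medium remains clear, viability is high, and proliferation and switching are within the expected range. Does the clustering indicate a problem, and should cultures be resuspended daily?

No, the clustering is normal, and you don't need to resuspend the cultures daily. CD40 and IL-4 signaling make B cells stick to one another, largely through LFA-1 and ICAM-1, so tight clusters are a sign of good activation. They enlarge as the cells divide, and small currents in the medium gather them toward the center of the well.

Leave them undisturbed apart from feeding, since they will simply re-form and extra handling adds variability. If the medium starts turning yellow around day 3, gently replace half from the edge of the well or split the culture in two, keeping anti-CD40 and IL-4 at their usual concentrations.

The time to disperse them is just before counting, splitting or staining, because clumps make sampling uneven. For flow cytometry, pipette gently in cold buffer containing 2 mM EDTA and gate on singlets, so that a switched cell stuck to an unswitched one doesn't distort your percentages.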